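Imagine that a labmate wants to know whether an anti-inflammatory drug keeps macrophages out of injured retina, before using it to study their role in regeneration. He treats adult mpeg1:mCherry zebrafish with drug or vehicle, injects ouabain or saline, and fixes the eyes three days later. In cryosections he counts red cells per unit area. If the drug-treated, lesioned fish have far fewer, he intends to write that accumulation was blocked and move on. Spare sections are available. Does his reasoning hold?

It does not hold yet, because fewer red cells need not mean fewer cells. At one to three days after ouabain, the gl23 mCherry reporter can miss macrophage-like cells in retinal sections, despite labelling all L-plastin⁺ leukocytes in controls. He should allow for this in his fish. The cause is unknown and the amount unmeasured, so he cannot assume that the missed share is equal with drug and vehicle. Any later claim about regeneration without macrophages would inherit that uncertainty.

The essential repair is to recount all four groups without requiring red signal. The following is a workable way to do so.

1. Block spare 5 µm sections with 20% goat serum for 30 minutes. Incubate overnight with rabbit anti-zebrafish L-plastin at 1:10,000, then for one hour with a non-red secondary at 1:200, and stain nuclei with DAPI.
2. With slides coded, tally all inner retinal nuclei ringed by L-plastin in three or four non-adjacent sections per fish.
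3. Divide each tally by the length in µm along the base of the outer nuclear layer and multiply by 100. Give cells per 1000 µm² as well, remembering that the lesion changes thickness and can shift that figure by itself.
4. Compare the rise over saline controls in drug-treated fish with the corresponding rise in vehicle-treated fish.
5. On other sections, use rabbit anti-zebrafish Mpx at 1:200, and H&E with five minutes in 0.1% hematoxylin and one minute in 0.5% eosin. Ouabain alone should give very few neutrophils and many debris-filled, vacuolated cells. These stains show the makeup of the population without proving each cell's lineage.

If only the red count falls, he has not shown that the drug keeps cells out. If the L-plastin count falls too, he should conclude that it reduces leukocyte accumulation, and narrow that to macrophages only as far as morphology or mfap4 permits.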